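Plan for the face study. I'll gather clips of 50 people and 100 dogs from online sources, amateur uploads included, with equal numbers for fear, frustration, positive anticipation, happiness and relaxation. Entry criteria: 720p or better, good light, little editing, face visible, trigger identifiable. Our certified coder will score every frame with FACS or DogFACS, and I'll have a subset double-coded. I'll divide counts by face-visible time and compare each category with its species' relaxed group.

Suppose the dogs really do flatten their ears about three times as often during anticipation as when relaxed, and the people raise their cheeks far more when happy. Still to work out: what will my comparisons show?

Equal allocation gives twenty dogs and ten people per category, each contributing a rate of a defined facial movement. Dividing by face-visible time prevents longer or clearer clips from scoring higher merely because more can be seen.

One concern is that the coder can see the trigger and might resolve ambiguous movements in the expected direction. However, FACS and DogFACS specify anatomical actions, and certification and double-coding constrain interpretation, although they cannot exclude shared expectations. Borderline calls might shift the rates modestly, but erasing or manufacturing a threefold difference would require extensive miscoding.

A second concern is the varied source material. Ear flattening is harder to see in floppy-eared dogs, and uploaders favour expressive moments. Missing a similar fraction of movements in both groups would leave the ratio intact, so breed would need to be badly imbalanced to hide the effect. Selection could alter its size somewhat, but is unlikely to reverse it. Amateur footage meeting the entry criteria should be adequate for movements this visible.

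The comparisons should therefore show ear flattening at roughly three times the relaxed rate in anticipating dogs, and cheek raising (AU6) clearly above the relaxed rate in happy people. Both differences are likely to be detected, although the dog ratio will be imprecise if relaxed dogs flatten their ears only rarely. The results would associate each movement with its context within that species, while the other three categories would indicate how specific each association is.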